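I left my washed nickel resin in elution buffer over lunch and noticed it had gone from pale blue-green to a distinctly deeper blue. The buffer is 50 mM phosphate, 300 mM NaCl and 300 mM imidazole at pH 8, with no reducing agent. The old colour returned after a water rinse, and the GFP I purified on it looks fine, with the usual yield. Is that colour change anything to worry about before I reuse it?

No, that colour change is normal, and the resin is fine to reuse. Imidazole replaces water around the bound nickel, which deepens the blue, and rinsing reverses it. The restored colour and your usual GFP yield both suggest that the nickel is still in place.

- Before the next run, wash with 5 to 10 bed volumes of water, then equilibrate with about 10 of binding buffer, since leftover imidazole weakens binding.
- If you are switching proteins, clean with 0.5 M NaOH for about 30 minutes, provided your resin tolerates it, and rinse until neutral.
- For storage, keep it in 20% ethanol at 4 °C.

You only need to strip and recharge it if it turns white (nickel loss) or brown (usually reduced nickel), or if yields fall.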